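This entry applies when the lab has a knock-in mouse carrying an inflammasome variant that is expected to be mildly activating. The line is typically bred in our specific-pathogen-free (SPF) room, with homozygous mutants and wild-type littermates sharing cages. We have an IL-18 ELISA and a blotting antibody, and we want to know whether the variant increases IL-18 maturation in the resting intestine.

These mice carry commensals, which induce IL-18 in both genotypes and can hide a mild mutation, even among cagemates.

1. Rederive the line germ-free, because wild-type IL-18 then nearly disappears while mutation-driven IL-18 can persist.
2. Keep both genotypes SPF too, since some phenotypes need microbes.
3. Assay and blot ileum and colon from all four groups, because maturation requires showing the 18 kDa form.
4. Test whether the mutant-minus-wild-type gap widens germ-free, which supports masking. Evidence for this approach is limited, so confirm that your wild-type background falls.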